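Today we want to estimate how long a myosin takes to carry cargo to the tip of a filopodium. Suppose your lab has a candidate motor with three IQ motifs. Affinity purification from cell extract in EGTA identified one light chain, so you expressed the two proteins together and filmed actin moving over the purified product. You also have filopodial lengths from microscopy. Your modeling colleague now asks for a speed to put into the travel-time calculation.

Before dividing distance by speed, ask whether you filmed a complete motor. Each IQ motif needs a bound chain to stiffen the lever, and neighbors can prefer different partners. Your washes selected the most persistent partner. Calmodulin can disappear during those washes while being the majority chain on the functional motor, even without calcium. Leave it out and your predicted journey could be severalfold too long.

So repeat the capture in 1 mM calcium beside 1 mM EGTA, with controls lacking the motifs. Make the motor with both your original hit and calmodulin, whatever the beads show. Then add each chain to gliding assays, individually and jointly, taking calmodulin from zero to about 10 µM. Fit v = v0 + (vmax − v0)C/(EC50 + C), with C the added concentration and v0 the starting speed.

Why jointly? Because surplus tight binder can slow the motor, probably by taking calmodulin's places. If you see that, rely on coexpression for that chain. Give your colleague the calmodulin plateau, vmax, measured in EGTA, since calcium itself can slow gliding.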